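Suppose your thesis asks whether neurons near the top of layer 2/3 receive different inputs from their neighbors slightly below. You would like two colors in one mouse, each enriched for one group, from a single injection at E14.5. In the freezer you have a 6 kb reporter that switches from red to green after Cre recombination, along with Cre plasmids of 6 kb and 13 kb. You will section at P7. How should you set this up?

Choose the 13 kb Cre, because the difference in length is what staggers the colors. Think of the embryonic cortical wall as a gel. The long plasmid apparently stays near the ventricle, entering progenitors whose later-born daughters climb closest to the pia. Those turn green. The short reporter also reaches older cells already on their way out, and those stay red and settle deeper. If you reasoned that the scarce Cre would dilute away first, you predicted the colors upside down.

Check both preps uncut on a gel for supercoiling. Mix about 2 µg/µL reporter with 15–25 ng/µL Cre, and compare doses between hemispheres until the color counts are about equal. Resist adding much more, since around 150 ng/µL can erase the red and dim the green.

Now measure from each soma to the pia and compare colors within each brain, counting animals as your replicates. Expect overlapping bands whose means lie a few tens of micrometers apart. That estimate rests on few animals, and no formula converts kilobases into distance, so pilot your own pair.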